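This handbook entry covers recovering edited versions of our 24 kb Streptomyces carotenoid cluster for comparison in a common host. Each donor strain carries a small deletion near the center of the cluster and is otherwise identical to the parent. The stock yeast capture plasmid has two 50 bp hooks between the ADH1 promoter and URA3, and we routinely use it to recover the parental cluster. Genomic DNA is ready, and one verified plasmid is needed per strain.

These hooks already capture this cluster, and the deletions leave their targets untouched. When short hooks give no clones, or a new target must work first time, it is worth placing 1 kb arms around the whole cassette. Here recombination is known to be adequate, so use the stock plasmid unchanged.

1. Digest each donor's DNA with the enzyme used for the parent, after confirming that the edit created no new site. Both hook targets must remain on one fragment.
2. Linearize the plasmid between the hooks, so that reclosure restores URA3 expression.
3. Transform spheroplasts with 0.1–0.2 µg plasmid and 2–4 µg digested DNA. Run parental DNA alongside to reveal a poor batch of cells.
4. Select for the backbone marker on 1 mg/ml 5-FOA, which kills cells carrying reclosed plasmid.
5. Screen both ends and the central deletion by PCR, because survival alone does not establish that the right insert is present.
6. Digest the recovered plasmids and compare them with the parental clone to detect rearrangements.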